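The peak at 3.56 ppm in a brain magnetic resonance spectrum is routinely labelled myo-inositol. I read today that in mouse lumbar spinal cord it is probably mostly glycine, which resonates almost on top of it. Carry the label over, and a rise gets credited to the wrong molecule.

My other reading was on milk treated with a cross-linking enzyme. Whey protein peaks can keep their size while the unmodified proteins disappear, probably because linked products leave the column at the same moment. Both measurements name a signal by its address, although addresses can be shared.

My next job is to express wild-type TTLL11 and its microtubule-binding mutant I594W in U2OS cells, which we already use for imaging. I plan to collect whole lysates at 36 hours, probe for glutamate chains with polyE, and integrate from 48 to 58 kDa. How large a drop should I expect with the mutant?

My size window is as undiscriminating as those peaks, since polyE binds chains on any protein. In HEK293T cells, TTLL11 modifies an unidentified substrate between α- and β-tubulin, and binding mutants go on modifying it. If U2OS cells have it too, it will prop up my total as tubulin signal falls. I would see a modest drop and underrate the defect. That is only a suspicion in this line, and I can't put a size on it.

So I will map the bands first, on a 10% tubulin-resolving gel at pH 9, with α and β antibodies in a second channel. A polyE band between them that depends on TTLL11 and survives I594W would confirm the suspicion. I will exclude any such band and measure only the signal aligned with β, divided by total tubulin and corrected for empty vector. If the boxes overlap, I will load less or run longer.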